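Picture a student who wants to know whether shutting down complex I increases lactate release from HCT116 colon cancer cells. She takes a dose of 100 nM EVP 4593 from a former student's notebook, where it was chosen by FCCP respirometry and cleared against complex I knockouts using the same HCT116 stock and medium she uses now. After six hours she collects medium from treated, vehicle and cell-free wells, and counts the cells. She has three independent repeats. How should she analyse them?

She should make the ordinary comparison of treated cells with vehicle. You would be right to hesitate over an inherited dose if it came from another cell line or species, because the concentration needed for full blockade can shift many times over between models. You would then find the lowest dose that abolishes uncoupled respiration in the new cells and test it on knockouts. But look at where her number came from. That work was done in her cells and her medium, so the dose stands.

She subtracts the lactate concentration in the cell-free wells from each sample and multiplies by the medium volume to get the amount released. She divides that by cell number and by six hours. Next she calculates the ratio of treated to vehicle within each repeat, and reports the average with its uncertainty, counting three replicates regardless of how many wells she used. If the ratio is convincingly above one, she concludes that complex I blockade increases lactate release under these conditions. She needs no further titration.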